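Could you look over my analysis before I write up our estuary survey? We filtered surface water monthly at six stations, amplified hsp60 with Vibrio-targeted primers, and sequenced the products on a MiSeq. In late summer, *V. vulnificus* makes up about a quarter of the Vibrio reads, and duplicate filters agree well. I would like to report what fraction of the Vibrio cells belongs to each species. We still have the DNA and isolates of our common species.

Your quarter of the reads probably overstates *V. vulnificus*. At that level, expect inflation of roughly twofold or slightly more, and expect the same for *V. cholerae*. Both carry hsp60 on each of their two chromosomes, which may contribute alongside primer affinity. Halving their reads is not a calibration, because other species can also be inflated or fall severalfold. Your duplicates share these biases, so their agreement cannot expose them.

1. Build a reference from genome-derived hsp60 sequences trimmed to your amplicon. Include and label both copies where present.
2. Discard off-target reads, which may be the majority. Start by requiring 90% identity to a Vibrio reference, since looser cutoffs can admit *Photobacterium*.
3. Classify what remains and sum the copies within each species.
4. Count cells of your main isolates and prepare one even mixture and some uneven ones. Take them through the whole workflow, including extraction.
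5. From the even mixture, calculate each species' efficiency as e = read share / cell share.
6. Convert each station's read shares r into cell shares with p_i = (r_i/e_i) / Σ(r_j/e_j), summing over all species. For species you could not calibrate, try a range of efficiencies and report the resulting interval.
7. Apply the same correction to the uneven mixtures. Confirm that it recovers their known composition, and use the remaining errors to judge uncertainty.
8. Measure total Vibrio by qPCR, since months with few vibrios will yield few usable reads.

The expected inflation rests on limited evidence and has not been verified against cell shares in the field. Different primers, strains, cycling conditions or accompanying species could change or reverse it, which makes step 4 your best investment. Until it is done, write: "*V. vulnificus* accounted for about a quarter of Vibrio reads, which probably overestimates its share of cells."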